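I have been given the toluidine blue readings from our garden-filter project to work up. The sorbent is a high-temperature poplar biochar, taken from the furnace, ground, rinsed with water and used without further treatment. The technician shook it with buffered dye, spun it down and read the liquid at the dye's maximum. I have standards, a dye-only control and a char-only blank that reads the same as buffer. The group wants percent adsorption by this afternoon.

I should use the ordinary calculation. Single-wavelength readings become doubtful when biochar has been oxidized with nitric acid or harsh nitric/sulfuric acid, because it can then shed brown material that seems to bind dye and displace its band, an effect no blank removes. This char was never oxidized, and its blank is clean, so I have no reason to hold back the result. I will subtract the blank, convert the readings with the standards, and report 100 × (C0 − Cf)/C0, taking C0 from the dye-only control and Cf from the liquid shaken with char.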